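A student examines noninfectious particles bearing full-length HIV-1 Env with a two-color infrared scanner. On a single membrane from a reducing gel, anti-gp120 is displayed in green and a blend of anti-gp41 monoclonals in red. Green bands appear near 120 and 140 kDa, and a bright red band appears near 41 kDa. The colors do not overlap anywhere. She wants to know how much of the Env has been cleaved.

**1. Does the lack of overlap establish complete cleavage?**

No. An anti-gp41 blend can light up free gp41 yet overlook gp160, whatever the detector. Because gp160 can travel near 140 kDa, the upper green band is probable precursor. Counting it as gp120 would inflate cleavage by its whole share of Env.

**2. How should she identify that band?**

She should use an antibody to the membrane-proximal external region, such as 2F5 at 2 µg/ml, on a duplicate membrane, provided her strain has the epitope. Env-free particles control for specificity, and a comparable load of known gp160 must stain before a blank counts. Faint specific signal confined to the upper band supports precursor. So do anti-gp120 products near 60 and 90 kDa after complete PNGase F digestion, and stronger GNA lectin binding to the upper band. These checks are needed because the behavior is not established across strains.

**3. Which channel supplies the answer?**

She uses only green. Once the bands are assigned, lower/(lower + upper), measured below saturation with background removed, approximates the cleaved fraction.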